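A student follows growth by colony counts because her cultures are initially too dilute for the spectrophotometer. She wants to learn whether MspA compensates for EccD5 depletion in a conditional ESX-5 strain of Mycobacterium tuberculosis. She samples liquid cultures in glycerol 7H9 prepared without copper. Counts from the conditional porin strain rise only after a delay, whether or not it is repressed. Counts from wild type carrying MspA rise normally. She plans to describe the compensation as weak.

Why might her conclusion be premature? Her broth still contains zinc, which at the ordinary 7H9 level can inhibit this strain independently of copper, however growth is measured.

Which control should she examine? She should compare the unrepressed conditional strain with and without MspA. Sensitivity can appear there while porin-carrying wild type remains healthy.

What should she change? She should repeat in broth with neither copper nor zinc added, keeping iron if needed, and compare strains within that broth. Since the evidence covers one strain, she should also restore each metal separately.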